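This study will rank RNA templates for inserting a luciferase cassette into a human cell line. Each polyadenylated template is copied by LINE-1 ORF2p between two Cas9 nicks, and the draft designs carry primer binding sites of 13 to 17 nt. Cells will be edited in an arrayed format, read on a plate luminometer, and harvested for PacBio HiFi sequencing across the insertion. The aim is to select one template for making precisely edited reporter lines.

Picking the brightest well is the natural first choice, but faulty insertions also glow. ORF2p favors poly(A) and tolerates mismatched primers, apparently starting on the tail. Short binding sites can leave the first-strand junction only about half clean while the other exceeds 95%.

We will therefore add templates with both sites near 30 nt, which may give roughly 80% at similar efficiency. We will avoid 50 nt, which can reduce insertion. Because evidence across loci is thin, ranking will use our own insertion rates and, for each junction separately, indel-free reads divided by all quality-passing reads.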